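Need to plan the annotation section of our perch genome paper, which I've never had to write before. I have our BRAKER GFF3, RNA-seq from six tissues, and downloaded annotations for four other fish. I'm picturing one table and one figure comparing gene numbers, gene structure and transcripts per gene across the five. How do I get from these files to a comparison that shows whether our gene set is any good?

Run all five annotations through one pipeline, and add completeness and RNA-seq support, since similar counts alone don't show quality.

- Fetch each matching genome and record the annotation source and release. Use AGAT to keep protein-coding genes, count transcripts, then extract the longest isoform and its protein.
- Calculate gene number, median coding and intron lengths, coding exons per gene and single-exon percentage. Stick to coding features because BRAKER usually omits UTRs.
- Run BUSCO with the same Actinopterygii set on proteins and genomes. Aim for over 90 to 95% complete, with proteins within a few points of the genome.
- Align your six tissues with HISAT2 or STAR, and report the percentages of introns supported and genes above 1 TPM in any tissue. Add functional assignments from eggNOG-mapper.

Put counts, medians and BUSCO in the table, and plot the length and exon distributions. Keep transcripts per gene in the table, noting that it mostly reflects annotation method. Check each unfiltered file for an abrupt maximum, such as ten in Ensembl's Atlantic salmon (release 112), which may be a technical cap. If you find one, report the fraction of genes at or above it in all five species and average only those below it.

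Expect roughly 22,000 to 28,000 genes, averaging nine or ten coding exons. A large excess of short or single-exon genes suggests transposons or fragments, so check repeat masking and drop models lacking both expression and homology. If protein BUSCO lags, rerun BRAKER3 with more fish proteins. Do that check first, since it tells you whether the set is ready to write up.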